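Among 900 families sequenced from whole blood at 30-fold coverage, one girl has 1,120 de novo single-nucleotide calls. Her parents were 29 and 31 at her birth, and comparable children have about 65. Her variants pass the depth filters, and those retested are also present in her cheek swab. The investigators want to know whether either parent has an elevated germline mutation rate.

The count is about seventeen times normal, whereas genuine hypermutation tends to reach a few hundred at most. Known cases are too few to set a cutoff, so we derive a direct check.

A de novo call requires an allele's absence from parental reads. Suppose a fraction f of one parent's blood cells has deleted a segment of the transmitted haplotype. Per cell, 1 − f copies of that haplotype remain among 2 − f total, giving an allele fraction of (1 − f)/(2 − f). At f = 0.95, this is about 5% of 16 reads. Depth can pass while the allele often goes unseen. The girl inherited it, so her cheek carries it too.

Only sites inside the deletion are affected, and that dictates the procedure. Plot her calls by position. Within any cluster, compare each parent's heterozygous-to-homozygous ratio with other samples, looking for a collapse accompanied by rare alternate reads. If you find one, mask that interval and recount. A remainder appropriate to her parents' ages leaves no evidence of a raised germline rate.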